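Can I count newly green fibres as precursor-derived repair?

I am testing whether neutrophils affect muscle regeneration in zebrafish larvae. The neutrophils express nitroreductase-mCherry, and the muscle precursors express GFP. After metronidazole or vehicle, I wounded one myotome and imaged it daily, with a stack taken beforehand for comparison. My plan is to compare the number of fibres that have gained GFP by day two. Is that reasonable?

Yes, it is. Such counts become misleading when the ablated cells carry the same fluorophore that you use to score repair. Injured fibres can then glow transiently without fusion, probably by absorbing protein released from the dying cells. Your drug kills neutrophils carrying mCherry, whereas your readout is GFP from precursors that it does not target. Any released mCherry would therefore add nothing to your green count. Go ahead and count the fibres that are green at day two but were not at baseline, then compare treated and vehicle larvae.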